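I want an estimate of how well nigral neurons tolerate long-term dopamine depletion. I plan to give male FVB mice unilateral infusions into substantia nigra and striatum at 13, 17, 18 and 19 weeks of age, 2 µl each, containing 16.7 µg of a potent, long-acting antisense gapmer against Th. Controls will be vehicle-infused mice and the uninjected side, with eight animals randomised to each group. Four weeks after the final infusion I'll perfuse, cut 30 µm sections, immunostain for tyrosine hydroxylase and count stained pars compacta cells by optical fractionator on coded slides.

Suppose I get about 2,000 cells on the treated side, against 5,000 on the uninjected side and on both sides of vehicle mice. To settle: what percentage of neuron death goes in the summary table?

Your counts give a 60% fall, but the gapmer removes the very protein you use to recognise the cells. Four weeks after repeated dosing with a potent, long-acting oligonucleotide, Th should still be suppressed, and existing enzyme will have had weeks to turn over. Living neurons below the staining threshold could easily account for all 3,000 missing cells. Neither control reveals this, because both retain normal expression.

Some real death is possible, since concentrated gapmers can be toxic independently of their target, and vehicle does not control for that. Needle injury and the vehicle itself look unimportant, given the normal counts in vehicle mice.

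No percentage of neuron death can go in the table. Enter “60% fewer TH-immunoreactive neurons; survival not determined.” Knockdown in surviving cells is the likeliest main explanation. To measure death, count total pars compacta neurons by Nissl or HuC/D in adjacent sections, using anatomical boundaries independent of TH, alongside a marker such as DAT or VMAT2. Preserved totals would indicate survival, whereas about 3,000 fewer neurons would support death. Before attributing any loss to dopamine depletion, add a chemistry-matched control gapmer and confirm that striatal dopamine fell.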